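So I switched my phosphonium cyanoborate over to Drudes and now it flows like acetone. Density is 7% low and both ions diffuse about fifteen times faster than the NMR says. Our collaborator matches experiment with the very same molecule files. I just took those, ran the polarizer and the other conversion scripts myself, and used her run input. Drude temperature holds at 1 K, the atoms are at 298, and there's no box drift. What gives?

My best bet is that your conversion scaled the Lennard-Jones well depths for all pairs. For phosphonium tetracyanoborates, scale only the cation-anion interactions. Weakening the cation-cation and anion-anion terms too removes enough cohesion to give low density and diffusion an order of magnitude too fast. The well depths may also have been scaled twice, which can happen if you run scaleLJ on its own output, or if her files already contained scaled values.

The quickest test is to compare your final pair coefficients with hers, matching by atom type. Divide several epsilons by the original nonpolarizable values. Cation-cation and anion-anion ratios should be one. If she has a cation-anion factor of 0.7 where you have 0.49, for example, it was applied twice. Regenerate in a clean directory from unscaled parameters, scaling only cation-anion pairs, exactly once, and inspect the output to confirm it. If the ratios differ in some other way, check the fragment definitions, type assignments and script options, including whether she used SAPT factors where you used predicted ones.

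If the pair coefficients match, you may have reduced the attraction without getting the induction that replaces it. Compare the number of Drudes, their charges and spring constants, and the Thole terms. A different polarizability file or unrecognized cyanoborate types can leave atoms unpolarized while the remaining Drudes sit happily at 1 K. Add the missing entries and rerun the polarizer. Also sum the core and Drude charges on each ion, which should give exactly plus or minus one, since reduced charges produce the same symptoms.

Should nothing stand out, run her finished data and pair files on your machine, then swap in yours one at a time, provided the type numbering agrees. Zero-step energies on identical coordinates will show which term differs. If even her complete set fails, compare software versions and builds.

Density should recover within about a nanosecond at constant pressure, so use that to confirm the fix before repeating the diffusion runs from a freshly equilibrated box.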